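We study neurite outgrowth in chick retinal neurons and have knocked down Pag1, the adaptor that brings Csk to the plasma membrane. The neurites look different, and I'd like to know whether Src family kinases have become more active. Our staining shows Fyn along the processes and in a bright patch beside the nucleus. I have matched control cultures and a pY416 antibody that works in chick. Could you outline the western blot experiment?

Build it around the kinase associated with surface proteins. Losing Pag1 should release inhibition mainly at the plasma membrane. Your bright internal patch may carry on unchanged and mask that response in either a whole lysate or a Fyn immunoprecipitate.

Rock living cultures in PBS with 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C, then rinse twice with 50 mM glycine. Extract in Tris-buffered saline containing 1% Triton X-100 and protease and phosphatase inhibitors. The detergent choice is critical: the label never reaches the kinases, so hot SDS would strip them from the partners that carry them onto the beads.

Keep an aliquot of cleared extract and pull down the remainder with streptavidin. On one unsaturated blot, divide bead pY416 by aliquot pY416, loading the same proportions throughout. Express each knockdown ratio relative to its matched control. Values above one with stable input point to a local response.

This approach comes from Csk depletion in mouse cortical neurons, so pilot it in chick. Include unlabeled cells for background, and probe captured Src and Fyn to check for increased recruitment.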